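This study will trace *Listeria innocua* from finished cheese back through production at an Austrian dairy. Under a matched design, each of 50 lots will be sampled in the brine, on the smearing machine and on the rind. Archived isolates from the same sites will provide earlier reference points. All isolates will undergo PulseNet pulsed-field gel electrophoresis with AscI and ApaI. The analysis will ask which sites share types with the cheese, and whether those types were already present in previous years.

**Inclusion.** Every isolate with a good AscI pattern will be eligible. Some Austrian dairy *L. innocua*, namely ST1597 and most ST603, give no usable ApaI pattern, and they include abundant types that recur for years. Requiring both profiles would erase any link between brine and cheese involving those types. Where they dominate, about three quarters of isolates can be lost.

**Electrophoresis.** Digests will use 50 U of enzyme for 4 h, at 37 °C for AscI and 30 °C for ApaI. Gels of 1% agarose in 0.5 × TBE will run for 22.5 h at 6 V/cm and 14 °C, with 4–40 s pulses and a 120° angle.

**Missing profiles.** ApaI failures will be tabulated by AscI type and by run. Fresh, well-washed plugs from a few affected isolates will be digested with each enzyme beside a control that ApaI is known to cut. One of three actions will follow.

1. If the control fails, we will correct the procedure and repeat the check.
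2. If the isolates now cut, we will use both enzymes with fresh plugs.
3. If only those isolates fail ApaI again, our first approach will be to type the collection by AscI and annotate them "ApaI non-typeable".

**Matching.** Patterns will be clustered by Dice similarity and UPGMA with 1.5% position tolerance. Only indistinguishable patterns will count as matches, and two-enzyme pulsotypes will be used where both enzymes work. The annotation will not support a match, since different sequence types share it.

**Outcomes.** For each lot, we will list the sites sharing a type with the rind. We will define persistence for this study as recurrence over at least six months, recognising that reintroduction also produces recurrence. Both lists will be prepared with and without the non-typeable isolates to show what exclusion would conceal. The lists that include them will be the primary results.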